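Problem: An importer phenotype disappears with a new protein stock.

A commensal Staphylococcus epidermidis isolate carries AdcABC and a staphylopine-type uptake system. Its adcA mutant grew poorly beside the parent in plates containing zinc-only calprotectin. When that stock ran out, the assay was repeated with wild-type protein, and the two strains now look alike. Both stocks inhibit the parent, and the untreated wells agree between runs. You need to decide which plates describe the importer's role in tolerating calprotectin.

Likely cause: The stocks create different metal environments, and both results may be real. Base your conclusion on the wild-type plates.

Native calprotectin has one site for zinc and another for zinc, manganese or ferrous iron. Disabling the second halves its zinc capacity, but also leaves the other metals available. These appear to hinder zinc uptake through a broad-spectrum metallophore, pushing cells to rely on AdcA. The variant can thus produce a defect that is absent with native protein.

Procedure:

1. Run parent and mutant together with wild-type protein, at doses ranging from no inhibition to strong inhibition of the parent. If supplies are short, run only this series.
2. Keep the medium constant. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Avoid excess manganese, which could recreate the interference.
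3. Subtract blanks and find each strain's R, its optical density with protein divided by its optical density without. Report 1 − R(mutant)/R(parent) separately for every protein and dose.
4. If there is no defect, test a metallophore-system mutant and a double mutant. Poorer growth of the double than of either single mutant shows that the routes overlap.
5. If protein allows, compare the two single-site variants at equal concentration, which matches nominal zinc capacity. A defect confined to the zinc-only variant implicates the freed metals.
6. Titrate manganese and iron separately, holding zinc and protein constant, and look for a widening defect.

Caution: The evidence comes from Staphylococcus aureus and is narrow, so measure the effect in your isolate. Interference is an inference, and the responsible metal is unknown. Added metals may not reproduce the defect without calprotectin, and they may harm zinc-starved cells in other ways.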